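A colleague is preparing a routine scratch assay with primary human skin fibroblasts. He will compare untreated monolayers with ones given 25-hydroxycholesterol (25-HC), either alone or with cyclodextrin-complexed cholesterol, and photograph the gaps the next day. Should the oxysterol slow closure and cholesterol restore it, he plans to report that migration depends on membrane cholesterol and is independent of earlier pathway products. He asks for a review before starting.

The design assumes that 25-HC keeps repressing SREBP-2 after cholesterol is added, and photographs cannot show that. In activated human CD4+ T cells, soluble cholesterol given with 25-HC restores SREBP-2 target transcripts along with the suppressed cytokine, IL-10. Fibroblasts and this formulation lie outside that evidence, so he should presume neither continued repression nor recovery. A closed gap might simply mean that the pathway is no longer blocked.

He should add a cholesterol-only arm and run all four conditions on each donor's cells. After the last photograph, he should lyse the wells and measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR against 18S, normalised to a vehicle control.

Low transcripts in the rescued wells would make bypass likely. Recovered transcripts would oblige him to test cyclodextrin without cholesterol, and cholesterol against a statin block, before claiming a shortage. Earlier products are better examined directly, with prenyltransferase inhibitors or isoprenoid add-backs.

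I recommend proceeding with the RNA harvest included, and removing the claim about earlier products from the planned report.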